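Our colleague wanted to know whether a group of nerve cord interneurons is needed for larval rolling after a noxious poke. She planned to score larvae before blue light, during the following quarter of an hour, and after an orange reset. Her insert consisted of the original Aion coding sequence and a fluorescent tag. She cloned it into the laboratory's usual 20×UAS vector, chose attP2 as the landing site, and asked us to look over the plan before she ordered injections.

The plan can go ahead with the vector she chose. A strong vector becomes a particular concern when a silencer carries added membrane-trafficking and ER-export signals. These deliver protein to the surface more efficiently, so less expression is needed, and 20×UAS can then impair behaviour before any activating light. For such an insert we would start with 5×UAS. Hers contains only the original opsin and a tag. It has no extra surface delivery to compensate for, and weakening the vector could simply cost her inhibition.

She should make the line and run the usual checks.

1. Cross it to the driver and rear the larvae in darkness on food containing all-trans retinal. Rear both parental controls and no-retinal siblings alongside them.

2. Score rolling in all groups before any activating light, as for any new effector line. The experimental larvae should respond like the controls.

3. Give 460 nm light at 0.08 mW/cm² for 30 seconds, and treat the controls identically. Dim light is sufficient because slowly closing channels accumulate in the open state.

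4. Test separate groups immediately and at intervals up to 15 minutes. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, so about a third remains at the end. Behaviour need not follow that curve exactly, and she should confirm that inhibition covers her whole interval.

5. In another group, follow the blue light immediately with 595 nm light at 7 mW/cm², then score rolling. An immediate reset distinguishes recovery caused by light from spontaneous channel closure.

She can accept the line if it rolls normally beforehand, rolls clearly less throughout the interval, and largely recovers after the reset. Some rolling during silencing is expected. That pattern would support a role for these interneurons in the response, and nothing in her design calls for a second, weaker construct.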